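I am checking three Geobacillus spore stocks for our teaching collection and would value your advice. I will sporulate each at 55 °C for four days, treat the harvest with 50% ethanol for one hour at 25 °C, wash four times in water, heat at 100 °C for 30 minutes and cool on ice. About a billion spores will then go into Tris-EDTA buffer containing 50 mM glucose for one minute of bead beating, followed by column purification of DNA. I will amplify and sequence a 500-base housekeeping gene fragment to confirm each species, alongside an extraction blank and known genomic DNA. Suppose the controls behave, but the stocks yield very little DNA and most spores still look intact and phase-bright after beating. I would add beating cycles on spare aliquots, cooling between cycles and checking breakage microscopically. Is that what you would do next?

The microscope gives you the most useful evidence here. A phase-bright spore still has a dehydrated core, with its DNA enclosed by the cortex and coat. If most look that way after beating, most of the DNA never became available to the column and was removed with the debris. A billion spores contain a few micrograms, so you started with plenty, and one minute is a short treatment for something this tough.

Could the preparation have lost the DNA earlier? Ethanol and boiling kill vegetative cells, but mature Geobacillus spores tolerate both well. Heat can activate spores, and glucose can act as a germinant for some, yet germinated spores turn phase-dark and yours have not. There is no sign that they opened during washing or in the buffer, so I see no reason to alter those steps. Poor column recovery remains possible, since amplifying known DNA does not test extraction, but you need not invoke it when the failure to break is visible.

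It is also worth considering whose DNA the small yield represents. It could come partly from mother-cell remnants or a few unusually fragile spores. In a pure stock these have the same sequence as the rest, and in a mixed one, breaking more spores would make the extract more representative. Your proposed change helps in either case, while the clean blank argues against DNA from the reagents.

The costs of further beating are heat and shearing. Cooling between cycles deals with the first, and a 500-base target tolerates the second well, because DNA broken into pieces a few kilobases long is still a good template. Using spare aliquots protects the stocks, and your microscopic checks will tell you when further beating has little to gain.

So yes, I would do exactly what you propose. Add cycles until most spores are visibly disrupted, then purify and amplify as before. I cannot predict how many cycles your instrument will need, but I would be surprised if this did not give you enough DNA.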